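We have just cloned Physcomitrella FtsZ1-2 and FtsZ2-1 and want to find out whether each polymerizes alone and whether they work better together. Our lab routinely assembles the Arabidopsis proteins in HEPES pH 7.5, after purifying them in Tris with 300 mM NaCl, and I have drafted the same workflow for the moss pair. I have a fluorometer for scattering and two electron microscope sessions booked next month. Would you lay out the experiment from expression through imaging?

Carrying over an Arabidopsis protocol is the usual first move, but the moss isoforms aggregate at the near-neutral pH it uses. More KCl precipitates them as well, and sodium inhibits them. Your most important change is to use alkaline, sodium-free solutions throughout.

1. Build cleavable N-terminal His₆-SUMO fusions lacking the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1. Grow the cultures in autoinduction medium at 22–25 °C.
2. Replace your lysis and purification buffer with 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Set the pH with KOH, and add 0.5 mM GDP while cleaving SUMO.
3. Before dialysis or gel filtration, try aliquots of each isoform at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl. Centrifuge and choose by the protein left in the supernatant. Solubility information is sparse, so trust your own measurement.
4. Run reactions at 25 °C in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Begin with 7.5 µM protein, trigger assembly with 5 mM GTP, and monitor 350 nm scattering. Single isoforms normally lag, and the signal should persist through ten minutes. Do not lower the pH or add potassium to hurry them.
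5. Make grids 5–10 minutes after adding GTP, retaining the glycerol. Adsorb for 30 seconds, give three water washes, and apply 2% uranyl acetate. FtsZ1-2 should show straight bundles and FtsZ2-1 finer, largely curved filaments. Controls lacking GTP should show neither.
6. Compare 3.75 µM of each isoform together against 7.5 µM of each alone, so that extra protein cannot pass for cooperation.

These conditions are workable, though not necessarily optimal, and the rates you obtain may differ from those in a chloroplast.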